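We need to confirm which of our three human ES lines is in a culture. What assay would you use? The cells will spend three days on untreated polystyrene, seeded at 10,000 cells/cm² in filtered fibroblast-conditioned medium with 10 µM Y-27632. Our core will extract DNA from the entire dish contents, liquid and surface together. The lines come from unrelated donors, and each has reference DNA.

Feeder cells won't muddle the sample, because the medium is filtered. Your setup does include a survival additive that also changes adhesion, which can put cells somewhere unexpected. In this medium, sustained ROCK inhibition loosens junctions and lets sparse ES cells attach to untreated plastic, so yours will probably grow as separate cells on the bottom.

That misleads anyone whose answer depends on the cells floating or touching. Yours depends on inherited DNA sequence, which is the same in either arrangement, and the whole dish is being extracted.

Use ordinary short tandem repeat profiling. Grow the culture as planned, run the standard human panel on its DNA and on the three references, and match the alleles. Scattered, attached cells will identify the line just as well as aggregates would.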